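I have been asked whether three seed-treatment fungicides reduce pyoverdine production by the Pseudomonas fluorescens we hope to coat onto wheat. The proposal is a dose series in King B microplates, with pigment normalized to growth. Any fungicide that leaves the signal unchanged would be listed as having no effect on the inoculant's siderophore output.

Ordinarily I would stop at the plate, but that only tells me about those wells. In a Pseudomonas aeruginosa strain, King B plates miss large pyoverdine reductions that some plasticizers cause in M9 succinate flasks. Whether fungicides and P. fluorescens behave likewise is an open question, and three compounds are easy to check. Before listing any as inactive, I will repeat its highest dose in M9 succinate, using 5 mL per shaken 50 mL flask, and compare supernatant A405 over culture A580 with a matched solvent control.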